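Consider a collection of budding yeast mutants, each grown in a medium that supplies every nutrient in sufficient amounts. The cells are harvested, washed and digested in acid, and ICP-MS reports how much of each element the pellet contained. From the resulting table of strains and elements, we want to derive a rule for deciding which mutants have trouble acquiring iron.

The usual rule selects low iron, or compensatory increases in cobalt, manganese or zinc. Its flaw is the assumption that impaired transport must change the content of these metals.

Content reflects uptake relative to growth, and a well-supplied cell has other routes to iron. Cells may therefore buffer essential elements while letting unneeded ones vary. Yeast does not need molybdenum, and losing high-affinity iron uptake can raise Mo by a fifth to twofold with Fe, Cu, Co, Mn and Zn statistically unchanged. Because the uptake oxidase Fet3 requires copper, poor copper supply can raise Mo too. The mechanism is unknown, although acidification of the medium may favor molybdate adsorption to the wall.

The procedure follows from this.

1. Because the Mo-only profile rests on one screen in synthetic medium, confirm that Mo is quantifiable and rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with your harvest and washes. Check their Fe and Cu too. Buffered or iron-poor media may behave differently.
2. Because single cultures may miss half the hits, grow four. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.
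3. Because biomass and plate affect every reading, normalize for both. Compute Z = (strain value − reference median) / robust standard deviation.
4. Because uptake mutants do lose iron or copper in some laboratories, select Mo above 3.5, or Fe or Cu below −3.5. Tune these cutoffs by control recovery and false discovery rate.
5. Read high Mo first as possible iron deficiency. Mitochondrial dysfunction is the main alternative, especially with low K and Mn. Low Mg, P and Co suggest the vacuolar ATPase.
6. Because Mo is nonspecific, test chelator sensitivity, iron-regulon induction and rescue of growth and Mo by iron or copper. Check glycerol growth with and without supplements, and record spent-medium pH.

The rule only nominates candidates, and many iron-related mutants leave Mo unchanged.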